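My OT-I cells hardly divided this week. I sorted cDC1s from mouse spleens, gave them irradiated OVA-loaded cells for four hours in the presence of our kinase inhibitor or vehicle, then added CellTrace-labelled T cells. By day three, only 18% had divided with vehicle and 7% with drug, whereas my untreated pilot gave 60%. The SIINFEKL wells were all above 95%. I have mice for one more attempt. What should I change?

Change the vehicle exposure first. The fall from 60% to 18% happened without inhibitor, and solvent is the obvious difference from your pilot. Assuming it's DMSO, use a more concentrated drug stock to bring it to 0.1% or less, matched across treatments. Wash the DCs two or three times before adding OT-I cells if you aren't already, since three days of solvent or kinase inhibitor can suppress T cells directly.

The next suspect is the antigen preparation, as OVA loading and cell death vary between batches. Reproduce the pilot's OVA lot, loading method, irradiation dose and delay before coculture. Third is the condition of the cDC1s, which die readily after sorting. Use a 100 µm nozzle, collect into cold medium with serum, count live cells and plate promptly. Your SIINFEKL result shows that the T cells can divide, but saturating peptide can conceal both poor DCs and partial drug toxicity.

Before using the mice, check the solvent calculation and rehearse the loading with fluorescent OVA. If you have a DC line or cultured DCs, use them to exclude obviously toxic doses.

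On the day, prioritise untreated, vehicle and two drug doses, each with OVA-loaded cells or limiting SIINFEKL, around 10 and 100 pM. Keep your pilot's cell numbers, and include unloaded irradiated cells as background. If DC numbers allow, add a threefold higher antigen dose as insurance, and wells given drug only briefly before washing to test carryover. Stain a few DCs for viability after the four hours, and include H-2Kb, since peptide controls can miss a fall in surface MHC I.

If untreated wells recover and vehicle stays low, it's the solvent. If both are low with healthy DCs, suspect the antigen. A drug effect on cell-associated OVA that spares limiting peptide and surface H-2Kb supports an effect on uptake or processing, which 18% versus 7% doesn't yet establish.

If the sort yield is poor, drop a drug dose before dropping controls. Freeze bone marrow from these mice too, so that Flt3L cultures can give you cDC1s for another attempt.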